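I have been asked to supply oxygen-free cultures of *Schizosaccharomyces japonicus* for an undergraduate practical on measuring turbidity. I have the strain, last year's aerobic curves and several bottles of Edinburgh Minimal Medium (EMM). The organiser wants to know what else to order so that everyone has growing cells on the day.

I can leave sterols off the order, as this yeast grows anaerobically without them. EMM can give near-aerobic speed at 37 °C, but labs disagree about that medium and nobody knows why. I therefore need a rehearsal in our chamber at the class temperature. One cloudy flask could just reflect lipids stored in air, so I'll preculture anaerobically in EMM until exponential growth finishes, reinoculate, and judge that second culture. I'll also order ingredients for the tested fallbacks, yeast extract with supplements (YES) and buffered, supplemented yeast nitrogen base.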